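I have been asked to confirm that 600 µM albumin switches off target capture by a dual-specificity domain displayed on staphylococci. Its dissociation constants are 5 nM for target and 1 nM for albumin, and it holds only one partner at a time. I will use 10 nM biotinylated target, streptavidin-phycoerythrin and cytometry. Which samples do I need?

One component is in enormous excess, which can magnify side effects, much as pyridine used as a solvent attacks reactive sugars during coupling. Concentrated albumin can boost a displayed binder's signal and so disguise partial competition.

That boost needs bound target, though. My domain grips albumin tightly and cannot hold both. Target occupancy should fall from two thirds to 10/[10 + 5(1 + 600,000)], about three in a million. Essentially nothing remains to be boosted.

The ordinary competition test will do. I will stain cells with and without albumin, include a non-binding clone to define background, and normalise to display level. I expect the signal in albumin to collapse to background.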